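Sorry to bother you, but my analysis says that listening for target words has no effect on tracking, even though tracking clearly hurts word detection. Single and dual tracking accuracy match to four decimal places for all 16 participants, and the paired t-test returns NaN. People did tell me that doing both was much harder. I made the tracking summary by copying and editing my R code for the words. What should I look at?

Your code is almost certainly comparing the tracking scores with themselves. When every difference is zero, the t-test divides zero by zero and returns NaN. Check these in order:

1. Look for a missed edit that makes both summaries use the same condition, data frame or column.
2. Check for filter(condition == condition), which keeps every row, or df$accuracy inside summarise(), which ignores grouping.
3. If the code looks right, see whether a merge or the experiment script duplicated the scores.

To locate the fault, average one participant's raw single and dual trials by hand. If the means differ, the problem is in your analysis. Restart R before rerunning so that leftover objects can't interfere, and recheck the word summary too. You don't yet know whether listening affects tracking.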